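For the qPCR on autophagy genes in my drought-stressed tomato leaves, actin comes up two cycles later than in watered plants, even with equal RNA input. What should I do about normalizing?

I'd stop normalizing to actin alone and use the geometric mean of two or three references validated in your own samples. Two cycles is about fourfold, enough to make an unchanged ATG gene look induced, and actin often falls under drought.

Good tomato candidates are CAC, TIP41, SAND and the gene known as Expressed. Run them on at least three or four biological replicates per treatment, including your driest plants. Check that primer efficiencies are 90 to 110%, rank them with geNorm or NormFinder, and keep those differing by less than about half a cycle between treatments.

Look at the raw Cq values too, because those programs can miss a shared shift. If only actin moves, replace it and reanalyze using your existing cDNA. If everything comes up late, suspect inhibitors or degraded or overestimated RNA from the stressed leaves. A tenfold cDNA dilution should add about 3.3 cycles, and noticeably less suggests inhibition. Check RNA integrity on a gel, clean up samples with low A260/230, and quantify with a fluorescent dye after DNase treatment before remaking cDNA.

If nothing is stable despite clean RNA, normalize to accurately measured input, with an external RNA spike added before reverse transcription to check its efficiency. Recalculate any earlier results, as inductions of around fourfold may disappear.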